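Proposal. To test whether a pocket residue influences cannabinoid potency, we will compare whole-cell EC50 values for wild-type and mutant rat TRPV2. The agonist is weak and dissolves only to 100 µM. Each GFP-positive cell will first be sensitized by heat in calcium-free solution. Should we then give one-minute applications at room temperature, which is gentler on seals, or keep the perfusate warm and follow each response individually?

Review. One option compares two systems at an arbitrary moment. When neither has finished responding, the slower looks weaker, even if both would end in the same place. Heat priming enlarges TRPV2's response to a weak cannabinoid, yet at room temperature the current can still be rising minutes later. The reason is unknown. A mutation that merely slowed activation could thus be credited with reducing potency.

Take the warm option. Prime once to about 60 °C without agonist, using a fresh coverslip for each cell, and run the ascending series at a constant 42 °C, verifying every plateau. That temperature is subthreshold for wild type, but mutations can change this, so measure each construct's heat threshold and standing current. Subtract each cell's primed 42 °C baseline before comparing apparent EC50 values.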